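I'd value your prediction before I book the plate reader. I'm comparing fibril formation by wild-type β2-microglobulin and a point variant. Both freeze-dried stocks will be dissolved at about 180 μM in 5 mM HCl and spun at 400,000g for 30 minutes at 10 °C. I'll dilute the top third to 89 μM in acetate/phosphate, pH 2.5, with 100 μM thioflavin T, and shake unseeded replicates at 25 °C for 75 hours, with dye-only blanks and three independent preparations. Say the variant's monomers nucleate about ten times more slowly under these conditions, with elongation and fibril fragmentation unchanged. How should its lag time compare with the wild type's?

Slower nucleation should give the variant a longer lag. With shaking, though, fragmentation multiplies fibrils exponentially, so the lag depends roughly on the logarithm of the nucleation rate. A tenfold drop costs about three extra doubling times.

Could aggregates left from freeze-drying seed both proteins and hide that gap? They would have to survive the preparation and outweigh fresh nucleation. But dilute HCl with no added salt disfavours assembly, 400,000g for 30 minutes clears fibrils and large aggregates, and you're taking only the top third. Any small oligomers remaining are unlikely to be effective seeds.

So I expect the variant to lag longer, by much less than tenfold, and then rise about as steeply as the wild type.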